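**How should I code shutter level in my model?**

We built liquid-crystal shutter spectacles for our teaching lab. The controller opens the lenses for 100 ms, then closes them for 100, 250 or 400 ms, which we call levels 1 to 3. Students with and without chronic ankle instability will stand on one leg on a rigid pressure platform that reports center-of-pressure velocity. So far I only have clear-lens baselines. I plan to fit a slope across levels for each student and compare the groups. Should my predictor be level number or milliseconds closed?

**Best answer**

Use neither as a numeric predictor. Your higher levels hide more of the scene but also flicker more slowly, so they need not be harder.

Start by describing each level, with times in seconds:

Occluded fraction = closed / (open + closed)

Frequency = 1 / (open + closed)

Yours give 50% at 5 Hz, 71% at 2.9 Hz and 80% at 2 Hz. Enter these as three categories.

In healthy students, expect velocity to rise by roughly half at level 1 and change little afterward. Students with unstable ankles may sway most at level 1, making the group gap widest there. Your slopes could therefore be flat or negative in people who are strongly affected by the shutters. The plateau is reasonably well supported, but evidence for the reversal is thin, so check it as follows.

1. Pilot all three levels alongside eyes-open and eyes-closed stance.
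2. Counterbalance the six possible orders within each group. If level 3 always comes last, practice can make it look easier.
3. Choose total or mediolateral velocity in advance. Sway area and anteroposterior velocity may miss the group pattern.
4. Calculate 100 × (condition − baseline) / baseline for each student at each level.
5. Fit group, level and their interaction, with a random intercept for student. Test the interaction two-sided before averaging any levels.
6. Inspect raw velocities, order effects and failed attempts within each group before calling any level harder. Retakes give the least stable students extra practice and fatigue.

Since you control the electronics, you can also separate the two influences. Hold the cycle at 200 ms while varying the closed fraction, then hold that fraction at 50% while varying cycle length. Your present levels cannot tell you which one matters.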